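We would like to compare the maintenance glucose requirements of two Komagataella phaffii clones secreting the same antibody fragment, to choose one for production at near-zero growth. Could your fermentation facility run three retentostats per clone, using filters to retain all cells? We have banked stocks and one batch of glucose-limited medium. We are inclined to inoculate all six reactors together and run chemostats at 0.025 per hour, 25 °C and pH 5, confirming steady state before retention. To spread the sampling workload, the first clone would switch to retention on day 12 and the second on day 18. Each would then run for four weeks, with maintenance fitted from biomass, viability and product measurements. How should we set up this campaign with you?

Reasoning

At 0.025 per hour, one volume change takes 40 hours and one doubling about 28 hours. Ignoring the short batch phase, the first clone would enter retention after seven volume changes and ten generations, and the second after eleven volume changes and sixteen generations. Both periods should wash out batch residues, so either culture could pass a steady-state check.

Constant biomass and off-gas readings do not mean that the cells have stopped changing, however. A non-producing variant with a 10% growth advantage would increase its relative abundance only about 1.4-fold in the extra 144 hours, which matters little if it starts rare. Physiological drift needs no mutant. Under slow, glucose-limited growth, K. phaffii can shift over successive generations towards elongated, pseudohyphal forms, and this state can persist. Six more days could therefore change the starting population. Retention would then preserve the difference, because cells are no longer washed out and few further divisions occur. Any effect on glucose use, viability or secretion would fall on all three replicates of one clone and look like a reproducible clone difference.

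Cell loss also deserves a calculation. A 10% leak would conceal growth of 0.0025 per hour, costing about 5 milligrams of glucose per gram of biomass per hour, comparable to maintenance itself. Intact microfilters pass essentially no yeast, though, and a leak that large would visibly cloud the filtrate. Cell death could likewise distort the fit, but the planned viability measurements account for it.

The campaign should therefore run as three pairs, each containing one reactor of each clone, with inoculations three days apart from fresh precultures of the banked stocks. Every reactor should switch on its own day 12, once steady state is confirmed, and then run for four weeks. The size of the ageing effect is uncertain, but the risk is credible and could not be separated from clone identity afterwards. Pairing removes it while spreading the sampling over the same six days.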